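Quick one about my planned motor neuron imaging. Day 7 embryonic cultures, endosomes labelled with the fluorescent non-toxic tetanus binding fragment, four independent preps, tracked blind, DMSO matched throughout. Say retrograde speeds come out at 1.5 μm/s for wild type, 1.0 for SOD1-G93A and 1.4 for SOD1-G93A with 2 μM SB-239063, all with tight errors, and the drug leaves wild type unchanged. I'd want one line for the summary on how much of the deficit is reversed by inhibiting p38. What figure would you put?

Consider what the neuron experiences. It binds the tetanus fragment, internalises it and sorts it into endosomes that dynein carries towards the cell body. Meanwhile, SB-239063 crosses the membrane and occupies the ATP site of p38 alpha and beta, allowing phosphatases to reverse the phosphorylation that those kinases maintained. Labelling, washing and transfer to the microscope follow.

One possible concern is that the neuron has left the inhibited state by the time it is filmed. The drug binds reversibly, so a long wait in drug-free imaging medium could let p38 signalling recover, and keeping it in that medium avoids this. Any such loss would understate the rescue, however, and treated mutant axons are already within 0.1 μm/s of wild type. There is little room for a large hidden effect, and the brisk wild-type speed argues against serious cooling or handling stress.

A second concern is that the drug also inhibits JNK, a related stress kinase that can influence axonal transport. To change the attribution, it would have to block JNK substantially at 2 μM inside the cell. SB-239063 inhibits p38 at tens of nanomolar in enzyme assays and is roughly a couple of hundredfold or more selective over JNK, while competition from cellular ATP further weakens marginal binding. Appreciable JNK inhibition is therefore unlikely at this dose. The unchanged wild type separately argues against a general acceleration of transport.

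The deficit is 1.5 − 1.0 = 0.5 μm/s and the drug restores 0.4 μm/s, so the figure is 80%. A suitable line is: “Inhibiting p38 with 2 μM SB-239063 reversed about 80% of the retrograde transport deficit in SOD1-G93A motor neurons, without affecting wild-type speed.”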